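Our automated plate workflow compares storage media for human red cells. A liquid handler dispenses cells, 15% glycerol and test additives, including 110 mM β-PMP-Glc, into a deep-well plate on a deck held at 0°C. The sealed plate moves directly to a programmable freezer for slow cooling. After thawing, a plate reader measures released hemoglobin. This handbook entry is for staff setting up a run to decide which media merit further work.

The chilled deck means that cells never meet the glucoside while warm. That can turn a helpful additive into one that lowers integrity by 10–20 points relative to glycerol alone.

1. Set the deck and reagents to room temperature, and program 10 minutes of contact before cooling. Pausing on a cold deck is no substitute.
2. Dispense simultaneously, or use batches small enough to keep every well within 5–10 minutes. Otherwise, column order can look like a formulation effect. Long queues also erode protection.
3. Put glycerol-only wells on every plate, so that each comparison shares its temperature history.
4. Qualify the program with warm and cold plates held for 0, 5, 10 and 30 minutes. The suggested window rests on narrow evidence and may shift with compound, well volume or cooling rate.
5. Give each concentration its own wells. A twofold dilution can change benefit into injury, so intermediate responses cannot be assumed.
6. Rank media by post-thaw gain over their controls. Unfrozen wells can look healthy after exposures that impair freezing survival.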